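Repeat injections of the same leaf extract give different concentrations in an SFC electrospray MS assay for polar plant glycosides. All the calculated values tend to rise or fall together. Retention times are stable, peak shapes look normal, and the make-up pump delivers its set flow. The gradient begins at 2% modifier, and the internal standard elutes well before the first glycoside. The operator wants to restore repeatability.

A likely cause is spray pulsing while the internal standard elutes. Mobile phase that is mostly CO2 can spray unevenly despite correct make-up flow, disturbing areas without moving peaks. All the concentrations then shift together because they share a denominator.

To diagnose it, inspect the raw areas. An erratic standard followed by steady glycosides suggests pulsing, and a steady UV area for the standard strengthens the case.

To correct it, stop setting the start to suit the standard's retention. Scout to 50% modifier, find the delay-corrected percentage at which the first glycoside elutes, and begin a few points below it. For a glycoside needing 13%, try 9%.

This remedy has had little testing across instruments, so confirm it with about six injections of spiked extract at both the old and new starts. Compare the relative standard deviations of standard areas, glycoside areas and ratios. Choose a standard eluting among the glycosides if the present one joins the solvent front or still worsens precision. Do not raise the start if early glycosides need low modifier to separate.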